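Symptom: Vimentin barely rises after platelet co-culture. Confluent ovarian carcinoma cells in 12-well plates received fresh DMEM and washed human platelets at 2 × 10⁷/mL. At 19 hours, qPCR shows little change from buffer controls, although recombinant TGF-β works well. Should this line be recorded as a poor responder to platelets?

The platelets went straight into DMEM, which contains about 1.8 mM calcium. That can blunt induction, probably by letting them activate before they reach the cells. Titrate EGTA before classifying the line, removing serum or using more platelets.

1. Prepare wells for 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, each with buffer, platelets or 20 ng/mL TGF-β.
2. Add EGTA immediately before the platelets. Stock volume equals target concentration times final volume divided by stock concentration, so 2 mM in 500 µL takes 10 µL of 100 mM stock.
3. Rinse off platelets and collect RNA at 18–20 hours.
4. Keep the dose that gives the greatest platelet response without altering baseline expression, the TGF-β response or attachment.

Expect a narrow optimum near the medium's calcium concentration, since exceeding 3 mM can almost eliminate induction. The supporting evidence is thin, so let your titration decide, and repeat it if you change medium. If induction stays small, check whether baseline vimentin is already high.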